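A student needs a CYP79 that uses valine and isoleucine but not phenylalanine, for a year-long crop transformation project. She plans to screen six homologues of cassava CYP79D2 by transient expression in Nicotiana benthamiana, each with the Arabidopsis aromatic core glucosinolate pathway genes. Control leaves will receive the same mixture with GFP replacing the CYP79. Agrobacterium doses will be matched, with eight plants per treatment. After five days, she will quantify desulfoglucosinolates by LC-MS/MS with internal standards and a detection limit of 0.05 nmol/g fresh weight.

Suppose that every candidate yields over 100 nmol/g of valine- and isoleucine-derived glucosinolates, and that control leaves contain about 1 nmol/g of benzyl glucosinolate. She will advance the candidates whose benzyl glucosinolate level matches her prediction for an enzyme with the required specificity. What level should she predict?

The control leaves make benzyl glucosinolate without an added CYP79, which suggests that the host supplies a little phenylacetaldoxime and the introduced core pathway converts it. It is tempting to reason that an enzyme which ignores phenylalanine will leave this at 1 nmol/g. That assumes the same fraction of host oxime reaches the end of the pathway in both treatments.

Consider what that oxime encounters. In control leaves, it has CYP83B1 and the later enzymes largely to itself. With a candidate present, it shares those enzymes, along with glutathione and the sulfate donor, with at least a hundred times as much material from valine and isoleucine. If any step nears saturation, the aromatic intermediates are held up, and the host can reduce, glycosylate or otherwise divert them into products that the desulfoglucosinolate assay misses. A perfectly specific enzyme could therefore push benzyl glucosinolate well below the control level.

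How far it falls is uncertain. The core enzymes favour aromatic substrates and may have spare capacity, in which case little would change. The abundant new oximes might even occupy the host's disposal enzymes and spare some phenylacetaldoxime. A fall seems more likely, but these figures cannot give its size.

Now suppose competition lowers the background to 0.2 nmol/g, while a candidate with slight phenylalanine activity adds 0.8. That candidate matches the control and advances, while the specific enzyme, at 0.2, is rejected. Measurement is unlikely to be the trouble, since she has internal standards, eight plants and a detection limit twentyfold below the control. Matched Agrobacterium doses rule out unequal inoculum, but GFP supplies no competing oximes.

She should therefore expect a level probably below 1 nmol/g, possibly even undetectable, and give up selecting by a match to any number. She should shortlist the candidates with the least benzyl glucosinolate relative to their valine and isoleucine products. Before committing a year, she should test those directly with phenylalanine in yeast microsomes, using valine and isoleucine to confirm that each enzyme is active.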